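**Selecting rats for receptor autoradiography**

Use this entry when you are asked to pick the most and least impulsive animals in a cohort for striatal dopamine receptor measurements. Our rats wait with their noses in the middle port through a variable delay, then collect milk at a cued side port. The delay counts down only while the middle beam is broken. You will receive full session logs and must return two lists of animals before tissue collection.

1. Count pre-cue withdrawals that end in a quick return without a side-port visit. These canceled responses are several times commoner than completed ones.
2. Count early side-port entries separately. Used alone, they could put a rat that often starts and cancels in the least impulsive group.
3. Express both per trial, separating short and long delays, because easy waits can dilute differences.
4. Select using both long-delay rates, and flag disagreements before collecting tissue. Neither measure is proven always better, and hyperactivity may contribute to canceled responses.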